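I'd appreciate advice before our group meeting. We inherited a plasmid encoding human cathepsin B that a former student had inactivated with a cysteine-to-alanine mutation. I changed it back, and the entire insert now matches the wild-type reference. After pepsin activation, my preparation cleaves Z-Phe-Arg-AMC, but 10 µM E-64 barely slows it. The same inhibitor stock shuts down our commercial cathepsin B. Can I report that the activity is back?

Fluorescence rises whenever any protease in the well releases AMC, so the signal needs attributing. Genuine activity can resist E-64 when cysteine is restored to a naturally inactive paralog, whose other substitutions may disturb binding. Your sequence is entirely wild type, so the usual inhibition test applies.

Preincubate for fifteen minutes with 10 µM E-64 or vehicle, then divide the inhibited slope by the vehicle slope, both blank-subtracted. Expect nearly zero. If resistance persists, suspect another protease, check an empty-vector preparation, and repurify. Do not report recovery yet.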